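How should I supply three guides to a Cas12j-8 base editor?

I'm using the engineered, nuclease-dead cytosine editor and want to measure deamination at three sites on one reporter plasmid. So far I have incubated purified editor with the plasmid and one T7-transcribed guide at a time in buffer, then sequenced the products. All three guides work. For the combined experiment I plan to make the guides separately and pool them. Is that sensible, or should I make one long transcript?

Go ahead and pool separate guides. The case for a single plain repeat-spacer transcript arises when this editor is expressed in cells such as HEK293T. There, arrays can support multiplex editing despite the dead RuvC site, so arranging to release each guide may be wasted effort.

Your reaction contains purified protein in buffer. Under those conditions Cas12j depends on RuvC to process an array, and yours is inactivated. Nobody knows how array guides become functional in cells, so editing there gives you no reason to expect processing in your tube.

Transcribe each guide as before, and check its size and integrity on a denaturing gel. Load the editor with each guide separately at the ratio that already works, then combine equal amounts of the three complexes and add the plasmid. Run each complex alone at the concentration it has in the pool, and include a no-guide reaction. After subtracting background, divide pooled conversion by single-guide conversion at the same cytosine. Values near one mean that combining the guides costs you little.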